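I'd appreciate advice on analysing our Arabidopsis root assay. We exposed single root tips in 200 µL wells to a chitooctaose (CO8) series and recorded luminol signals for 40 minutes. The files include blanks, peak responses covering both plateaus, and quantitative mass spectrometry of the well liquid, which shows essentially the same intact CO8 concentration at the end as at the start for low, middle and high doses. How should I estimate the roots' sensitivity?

Fit your existing peaks against the applied concentrations. Subtract the blanks, use response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the Hill coefficient, and report EC50 with its confidence interval.

Applied doses mislead when root chitinases deplete CO8 during exposure, as with Medicago, where about half can vanish within ten minutes. That calls for 1 mM acetazolamide for 30 minutes beforehand and throughout exposure. Your measurements show that CO8 held steady across the dose range, so an inhibitor would only introduce possible side effects.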